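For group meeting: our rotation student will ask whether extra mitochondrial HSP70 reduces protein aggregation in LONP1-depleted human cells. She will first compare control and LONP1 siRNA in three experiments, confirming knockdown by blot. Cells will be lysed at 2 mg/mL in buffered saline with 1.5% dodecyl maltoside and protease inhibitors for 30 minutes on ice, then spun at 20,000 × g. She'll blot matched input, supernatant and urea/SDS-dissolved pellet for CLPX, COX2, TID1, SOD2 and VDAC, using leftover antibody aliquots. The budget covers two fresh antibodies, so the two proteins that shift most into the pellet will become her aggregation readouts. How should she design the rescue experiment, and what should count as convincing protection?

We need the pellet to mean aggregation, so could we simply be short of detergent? The amount looks ample, but that doesn't tell us how firmly the pelleted material is held together. Standing on ice could leave both resistant aggregates and easily dispersed material, and ranking by shift cannot separate them.

Nothing in the plan predicts how each protein will behave. It was found only by experiment that COX2 can look insoluble after LONP1 knockdown although sonication frees much of it, while CLPX and TID1 tend to remain pelleted. That rests on little evidence, but we risk spending an antibody on a change in extractability.

So she should fractionate each pilot lysate with and without cold sonication before centrifugation, then choose the two strongest shifts that withstand it. If COX2 is released, we'll describe it as sonication-sensitive and pass it over. The rescue should cross both siRNAs with HSP70 or vector, three times, using the sonicated protocol. Protection means that both readouts consistently lose pellet share and gain soluble protein, at similar total abundance and equal knockdown.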